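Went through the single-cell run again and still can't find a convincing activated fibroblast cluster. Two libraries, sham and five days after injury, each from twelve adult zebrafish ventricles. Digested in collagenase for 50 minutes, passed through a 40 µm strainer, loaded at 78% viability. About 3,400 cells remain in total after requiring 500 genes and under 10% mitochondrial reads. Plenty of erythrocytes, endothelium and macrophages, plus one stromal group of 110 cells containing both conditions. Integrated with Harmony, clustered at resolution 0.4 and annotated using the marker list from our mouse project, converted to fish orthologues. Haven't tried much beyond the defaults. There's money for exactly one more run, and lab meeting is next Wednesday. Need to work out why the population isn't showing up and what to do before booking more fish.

Most likely my mouse markers are missing activated fibroblasts within the stromal group, especially if they rely on acta2. Zebrafish fibroblasts activate with little or no acta2 induction, at least after resection. They're also scarce, so 110 stromal cells is plausible. Harmony or coarse clustering could be hiding them too, or I left undigested wound on the strainer.

Before Wednesday, I'll recluster the 110 stromal cells without Harmony and compare postnb, fn1a, col1a1a and col12a1a between conditions, using tcf21 for identity. Higher postnb and fn1a would support activation, even without acta2 or a separate cluster. I'll also try 200 genes and 20% mitochondrial reads, and probe existing injured sections for postnb. Plenty in tissue but few in the data would implicate recovery.

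If so, I'll pilot collagenase plus dispase on a few minced ventricles, triturating gently and checking suspension versus strainer residue by postnb qPCR. If I still need more cells, I'll book the run once recovery is adequate, sorting live tcf21 reporter cells if available, or otherwise depleting erythrocytes. If fibroblasts stay trapped, I'll switch to nuclei.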